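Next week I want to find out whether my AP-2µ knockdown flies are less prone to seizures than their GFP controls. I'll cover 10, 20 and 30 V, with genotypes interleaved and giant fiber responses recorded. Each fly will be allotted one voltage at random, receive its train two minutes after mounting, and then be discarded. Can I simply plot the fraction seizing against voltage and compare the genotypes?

This genotype makes me pause, because it can look resistant when each fly is taken up a ladder. Few seize on the way from 5 to 30 V, yet most seize if the first train is 20 V. The schedule is the likely reason, though that isn't settled. By the time a low-start fly reaches 20 V, it has had three weak trains, roughly 15 extra minutes on the mount and many more monitoring pulses. With that design I would need both ladders side by side before claiming resistance.

But my voltages rise across different flies. An animal tested at 30 V has had no earlier train, and it has been mounted and monitored just as long as one tested at 10 V. Whichever part of a ladder's history might matter, my flies don't accumulate it. A non-responder simply counts as a fly that didn't seize at its allotted voltage.

I'll go ahead as planned, plot the fractions with confidence intervals, and compare knockdown and control directly at each voltage.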